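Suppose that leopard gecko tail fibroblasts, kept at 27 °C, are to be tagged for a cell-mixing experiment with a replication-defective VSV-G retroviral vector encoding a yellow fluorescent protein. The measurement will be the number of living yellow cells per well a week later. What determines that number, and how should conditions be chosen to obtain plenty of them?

Start with N cells. A fraction f acquires the reporter, a fraction s of those survives, and the survivors multiply by a factor g. The final count is approximately

Y = N × f × s × g.

Infecting at the growth temperature protects s and g, but need not maximise f. In loggerhead turtle skin fibroblasts, f is small at their usual 26 °C and near one third at 37 °C. For gecko cells, neither that gain nor tolerance of the heat can be assumed, so Y must be measured with only the infection temperature varying.

It follows that cell number, vector batch and dose must be fixed. At biosafety level 2, infect three wells each at 27 °C, 30 °C and 37 °C for 16 hours, alongside vector-free controls. Renew the medium and count after seven days at 27 °C. Because Y is a product, it reveals the net benefit but not its cause.

Uniformly low counts settle nothing and call for checks of titre and cell division. Retain 27 °C if its yield is sufficient or unbeaten. Otherwise, choose the temperature with the largest Y whose cells divide again.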